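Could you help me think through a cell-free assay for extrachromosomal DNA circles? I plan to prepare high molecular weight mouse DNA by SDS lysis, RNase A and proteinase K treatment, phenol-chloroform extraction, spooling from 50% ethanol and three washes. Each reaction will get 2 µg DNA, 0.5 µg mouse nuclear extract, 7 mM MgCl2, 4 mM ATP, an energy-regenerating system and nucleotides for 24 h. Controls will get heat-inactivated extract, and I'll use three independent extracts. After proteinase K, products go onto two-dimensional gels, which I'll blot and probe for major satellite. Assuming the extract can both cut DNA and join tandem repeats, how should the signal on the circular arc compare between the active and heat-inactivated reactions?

I first ask what differs between the tubes besides circle formation. Active extract also shortens the DNA, so pre-existing circles caught in the long input might be freed only in that tube, and this background would not cancel.

To explain a strong arc, though, the input would need a substantial hidden pool. Spooling favours long strands, and three washes further deplete small circles. Deproteinisation removes protein tethers, while circles merely entangled with linear DNA can escape during 24 hours in solution and electrophoresis, in the control too. I expect any extra release to be small beside new production from such an abundant tandem repeat.

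Cutting could also let more linear satellite enter the gel, but the second dimension separates that from the circles. I would therefore normalise to input DNA, since the linear signal itself may change.

Given an extract that both cuts and joins, I expect a clearly stronger circular arc in the active reactions, mainly from newly formed relaxed circles, and a faint or absent arc with heat-inactivated extract. If the increase proves marginal, digesting the input with a restriction enzyme that spares major satellite would show how much fragmentation alone releases.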